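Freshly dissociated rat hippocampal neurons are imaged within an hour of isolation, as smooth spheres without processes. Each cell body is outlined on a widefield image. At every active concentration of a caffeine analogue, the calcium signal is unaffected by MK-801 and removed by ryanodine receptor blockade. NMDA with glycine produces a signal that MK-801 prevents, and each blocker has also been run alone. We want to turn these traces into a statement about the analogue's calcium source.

Begin with what contributes light. Fluorescence within an outline is background plus the emission of the enclosed dye. Subtracting background gives F, and dividing its change by the resting value F₀ largely removes differences in loading. The response is thus R = (F − F₀)/F₀.

Next, ask how much of the neuron R represents. In a culture with established neurites, a somatic outline omits dendritic NMDA receptors, and influx can escape notice. These neurons have no processes. The outline contains the entire cell, and the NMDA control confirms that entry registers within it. The ordinary inhibitor comparison therefore applies.

Without a blocker, the evoked signal is A = R(analogue) − R(vehicle). With one, it is B = R(analogue plus blocker) − R(blocker alone). The surviving fraction is B/A, so the fraction blocked is 1 − B/A. Calculate this for each preparation and active concentration.

An unchanged signal under MK-801 gives about zero, and a lost signal under store blockade gives about one. Conclude that the response of these isolated cells depends on store release and has no detectable NMDA receptor component.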